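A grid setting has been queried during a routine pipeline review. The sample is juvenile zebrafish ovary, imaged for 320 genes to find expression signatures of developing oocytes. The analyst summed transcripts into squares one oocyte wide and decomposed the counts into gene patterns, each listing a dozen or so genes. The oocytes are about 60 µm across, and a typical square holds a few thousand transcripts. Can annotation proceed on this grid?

Yes, keep the grid. Matching bins to cell diameter causes trouble in independent component analysis when cells are around 10 µm wide and the panel covers a few hundred genes. Those bins hold sparse fragments, so components can collapse onto single genes, and widening to about 40 µm is the remedy. Here, one cell diameter is already 60 µm and supplies thousands of transcripts, enough for genes to vary together, as the multigene patterns reflect. Annotate each component from its leading genes and spatial map in the normal way.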